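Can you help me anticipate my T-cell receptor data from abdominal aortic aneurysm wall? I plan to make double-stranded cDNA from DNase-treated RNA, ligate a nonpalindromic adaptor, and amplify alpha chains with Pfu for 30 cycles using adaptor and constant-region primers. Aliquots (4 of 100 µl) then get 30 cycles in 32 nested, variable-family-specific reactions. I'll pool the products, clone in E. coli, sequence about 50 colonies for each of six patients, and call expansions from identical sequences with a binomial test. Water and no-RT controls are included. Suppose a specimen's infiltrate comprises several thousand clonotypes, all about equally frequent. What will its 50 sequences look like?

Adaptor PCR amplifies all alpha chains with one primer pair, and after 30 cycles a 4 µl aliquot carries many copies of each amplified template. Each colony then samples one molecule from the final pool. Fifty colonies make 1,225 possible pairs, so with, say, 3,000 equally represented clonotypes you expect about 0.4 matching pairs.

Could 60 cycles distort that enough to imitate expansion? The nested reactions tend to plateau, boosting small variable families, and individual templates amplify somewhat unevenly. However, each of 32 families then supplies only one or two colonies on average, usually drawn from dozens of clonotypes or more. A clonotype would need roughly 300-fold enrichment to average five of your 50 colonies, far beyond the severalfold bias expected among similar amplicons at ordinary cDNA yields.

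Your sequences should therefore be nearly all different, with roughly 48 to 50 distinct junctions spread across many variable families. An occasional sequence will appear twice by chance and should not be called an expansion, while three or more copies should be rare.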